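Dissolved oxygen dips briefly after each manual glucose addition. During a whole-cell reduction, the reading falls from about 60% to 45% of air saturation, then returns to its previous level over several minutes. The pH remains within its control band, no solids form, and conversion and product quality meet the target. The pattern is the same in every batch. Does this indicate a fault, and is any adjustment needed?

No, this isn't a fault, and no adjustment is needed. Each glucose addition briefly speeds up respiration, so the cells draw oxygen faster and the reading falls. As that burst subsides, aeration restores the previous level. A low point of 45% is comfortably above the 20 to 30% commonly used as a minimum, and your steady pH and on-target product confirm that the process is coping.

The dip is actually a handy sign that the cells are active and the probe is responding. Note its usual depth and recovery time in the batch record, so that other operators know to expect it. It would only deserve another look if the pattern changed:

- If dips begin to reach about 20% or recover much more slowly, for example at a higher cell density or larger scale, split the glucose into smaller doses or increase the agitation.
- If the dip disappears, check that the glucose went in and whether it is accumulating, then check the probe and cell activity.

There's no need to switch to continuous feeding or tighten the oxygen control just to flatten the trace. If you use a low oxygen alarm, setting it at around 30% will keep these normal dips from triggering it. Otherwise, carry on with the same additions and settings.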